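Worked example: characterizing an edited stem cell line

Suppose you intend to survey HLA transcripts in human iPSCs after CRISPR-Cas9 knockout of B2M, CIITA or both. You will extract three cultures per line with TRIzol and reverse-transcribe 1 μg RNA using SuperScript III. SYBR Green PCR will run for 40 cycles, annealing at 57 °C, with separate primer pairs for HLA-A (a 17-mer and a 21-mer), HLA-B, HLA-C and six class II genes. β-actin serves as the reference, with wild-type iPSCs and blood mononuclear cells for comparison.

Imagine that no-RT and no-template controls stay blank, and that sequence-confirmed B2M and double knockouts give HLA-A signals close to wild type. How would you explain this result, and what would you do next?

Consider where each knockout acts. B2M encodes the light chain that class I heavy chains need to fold stably, load peptide and reach the cell surface. Removing it leaves the HLA-A gene and its transcription intact, with the heavy chain largely retained in the endoplasmic reticulum and degraded. CIITA chiefly controls class II transcription and is barely expressed in undifferentiated iPSCs, so its additional loss should do little to basal HLA-A RNA.

You might wonder whether the primers, particularly the 17-mer, also amplify related class I transcripts. Your blank controls argue against genomic DNA, reagent contamination and primer dimers, but cannot exclude that. However, for cross-amplification to change the interpretation, HLA-A RNA would have to fall while another product concealed the loss, and neither edit gives you a reason to expect that fall. A melt curve and amplicon sequencing are sufficient if you want to make a locus-specific claim.

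Near-normal HLA-A signal is therefore the expected result of a successful B2M knockout, alone or with CIITA. Next, run flow cytometry on live cells with W6/32 for assembled HLA-A, B and C, plus an anti-B2M antibody, with and without about 48 hours of interferon gamma. Wild-type cells should stain and increase with treatment, while both B2M-deficient lines should stay near background. To validate CIITA loss, differentiate the cells into an inducible type, such as endothelium, and measure HLA-DR after interferon gamma, using blood mononuclear cells as a positive control, because even wild-type iPSCs express little or no class II.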